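One blank lane on a blot can get a protein struck from a membrane complex. Biochemists fish out one member, see what clings to it, and then expect each companion to fish out the first in return. True partners often fail this reverse test, perhaps because they come apart during capture. Whenever supporting evidence becomes compulsory, real cases that cannot supply it are thrown away.

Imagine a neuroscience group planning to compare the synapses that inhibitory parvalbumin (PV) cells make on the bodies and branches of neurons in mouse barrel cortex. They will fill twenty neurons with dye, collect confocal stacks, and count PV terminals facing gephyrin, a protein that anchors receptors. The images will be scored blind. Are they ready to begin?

Here too, one confirmation has the power to overrule everything else. The terminal is the candidate partner, and a missing spot of gephyrin is the blank lane. Worse, the blanks are unevenly spread. Gephyrin is undetectable at a fifth to a third of PV synapses on cell bodies, but at only about a tenth on branches. That alone lowers the body-to-branch ratio by roughly 10–25%.

Biochemists can accept a specific catch in either direction, but microscopists cannot settle for touch, since a terminal may be signalling to a neighbour. The group should first revise its definition to require a presynaptic protein, such as synapsin, opposite the GABA-A receptor subunit α1 on the filled cell. That stain needs checking as well, ideally by electron microscopy, with missed synapses tallied separately for bodies and branches.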